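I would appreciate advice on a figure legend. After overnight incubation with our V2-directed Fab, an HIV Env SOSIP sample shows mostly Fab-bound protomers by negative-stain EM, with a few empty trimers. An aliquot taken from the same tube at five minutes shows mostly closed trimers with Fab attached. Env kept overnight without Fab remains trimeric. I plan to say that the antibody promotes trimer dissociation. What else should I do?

Your reading is sound. Bound protomers can mislead when a Fab never occupies closed trimers, especially if N156 loss improves neutralization. Such a Fab may just need a more open antigen. Your five-minute aliquot already shows binding to closed trimers, so there is no reason to remove that glycan.

Repeat the incubation with intermediate time points and matched Fab-free controls. Count bound trimers and protomers, and confirm the shift by size exclusion to exclude a staining artifact. Map the epitope from the early sample, and limit your claim to this soluble construct.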